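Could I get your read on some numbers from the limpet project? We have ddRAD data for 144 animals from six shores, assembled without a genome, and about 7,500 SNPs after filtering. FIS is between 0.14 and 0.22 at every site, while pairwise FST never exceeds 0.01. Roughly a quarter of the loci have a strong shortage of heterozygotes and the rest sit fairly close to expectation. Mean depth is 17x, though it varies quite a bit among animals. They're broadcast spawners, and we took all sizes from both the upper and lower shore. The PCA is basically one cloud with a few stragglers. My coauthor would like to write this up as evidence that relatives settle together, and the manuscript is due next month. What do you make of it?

I'd suspect allele dropout. Relatives settling together should affect loci across the genome, whereas your deficit sits in a quarter of them.

1. Plot individual heterozygosity against depth. If it rises, require 10 reads per genotype or use genotype likelihoods.
2. Plot locus FIS against missingness. A positive trend persisting in deep samples suggests restriction site null alleles, which are common in molluscs. Recalculate using loci called in 95% of animals.
3. Check the stragglers for poor coverage or a second species, and rerun without them.

Then test kinship directly on the cleaned data, comparing relatedness within and between shores, shore heights and size classes. Unless relatives cluster, I'd write next month's paper around weak differentiation, consistent with high gene flow.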